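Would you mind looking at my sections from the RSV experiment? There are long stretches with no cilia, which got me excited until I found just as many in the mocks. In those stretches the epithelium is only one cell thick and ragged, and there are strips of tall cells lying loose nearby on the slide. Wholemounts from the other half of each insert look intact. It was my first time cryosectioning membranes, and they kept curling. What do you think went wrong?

I think the epithelium tore during sectioning. The loose strips are your columnar cells, cilia included, and the ragged single layer is the basal cells left on the membrane. With equal damage in the mocks and intact wholemounts, these stretches aren't evidence of RSV injury. Cilia on the loose strips would confirm it, as would p63 or KRT5 in the remaining layer.

The curling is the likeliest culprit, because the stiff membrane pulls away from the softer tissue and OCT. Fix in 4% paraformaldehyde for 20 to 30 minutes, cryoprotect in 15% and then 30% sucrose overnight, and soak in OCT for 30 to 60 minutes before freezing on edge without bubbles. Let the block equilibrate at about minus 20°C and cut at 10 to 12 µm with a fresh blade and the anti-roll plate. Turn the block so the membrane is nearly perpendicular to the blade edge, letting the blade meet only a little of it at a time. Pick sections up promptly, without brushing over the cells.

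The strips could also have lifted during staining, or been scraped when you halved the insert. Look at a freshly cut section before any washes. If it's intact, use charged slides, dry them for an hour and wash gently. If it's already torn but improves as you change the blade or angle, cutting is responsible. If the same tear persists through serial sections, suspect handling before freezing, and next time halve the membrane with one downward press of a new blade, holding only its rim.

Practise on a mock block first, trimming past the damaged face, as your existing blocks may be perfectly usable. If curling persists, try tape transfer, or embed in agarose and process to paraffin, which usually gives better morphology. Meanwhile, measure ciliation on the wholemounts, and exclude torn stretches from section scoring by the same rule in both groups.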